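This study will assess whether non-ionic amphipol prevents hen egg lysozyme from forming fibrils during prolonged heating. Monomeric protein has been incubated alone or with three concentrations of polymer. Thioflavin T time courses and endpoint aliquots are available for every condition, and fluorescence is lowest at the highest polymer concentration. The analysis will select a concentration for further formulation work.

Selection will require negative-stain electron microscopy of time-matched samples and polymer alone, comparing several fields each. Fluorescence is insufficient because Aβ42 monomer can fibrillate extensively in this polymer while remaining dim, possibly through coating that excludes dye. Aβ42 oligomers transferred from detergent into the polymer are also dim, but stay fibril-free. Whether lysozyme behaves similarly is uncertain. Dim samples with abundant fibrils will be classified as under-reported, and those lacking fibrils as supporting suppression. We will claim inhibition only where the images agree.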